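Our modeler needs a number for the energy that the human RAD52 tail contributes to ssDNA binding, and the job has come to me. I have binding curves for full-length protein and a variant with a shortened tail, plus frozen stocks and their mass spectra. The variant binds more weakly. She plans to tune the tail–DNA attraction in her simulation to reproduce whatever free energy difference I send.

I could calculate ΔΔG = RT ln(Kd,variant/Kd,wild type) today, but each Kd might describe a mixture. RAD52 can assemble into open and closed rings with identical subunit masses, and trimming the tail can favor closure. For independent forms and trace DNA, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), with f the open fraction. If closed rings bind about ten times more weakly, redistribution could supply around 1 kcal/mol without any tail–DNA contact.

That gap is approximate, and mixtures do not turn up everywhere, so I need to see what our tubes contain. I will run both stocks through a high-resolution cation exchanger at pH 7.0, using 0.2–0.6 M NaCl, and identify the peaks by EM class averaging. Open rings should emerge first. If both forms appear, two fitted Gaussians give f = A₁σ₁/(A₁σ₁ + A₂σ₂), from their heights and widths.

Then I will remeasure the isolated open pools, counting ten subunits per ring and keeping DNA below Kd. She gets ΔΔG from that pair, with f reported separately.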